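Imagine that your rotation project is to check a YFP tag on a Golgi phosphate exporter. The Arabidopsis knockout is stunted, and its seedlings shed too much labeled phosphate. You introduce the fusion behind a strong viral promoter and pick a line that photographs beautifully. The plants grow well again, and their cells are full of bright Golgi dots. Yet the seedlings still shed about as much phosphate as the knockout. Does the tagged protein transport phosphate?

It may work perfectly, because there are two ways to get that reading. With no exporter, phosphate apparently stays in the Golgi lumen and is secreted. With far too much, some protein reaches the plasma membrane, where it probably lets phosphate straight out. You would easily miss that faint rim beside those dots.

So what settles it? Put the fusion behind its native promoter in the knockout, take at least two lines, and check their transcripts against wild type. Assay them with wild type, the knockout and your bright line. Load tracer for two hours, wash cold, chase in unlabeled phosphate, and divide the counts released by the counts released plus those retained. If the native lines return to normal, your fusion works.

Your bright line asks another question: what does extra protein do? Look for surface signal against an outline stain, check that nitrate release is unchanged, and overexpress in wild-type leaves against empty vector. A rise there cannot be failed rescue, although direct export at the surface remains an inference.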